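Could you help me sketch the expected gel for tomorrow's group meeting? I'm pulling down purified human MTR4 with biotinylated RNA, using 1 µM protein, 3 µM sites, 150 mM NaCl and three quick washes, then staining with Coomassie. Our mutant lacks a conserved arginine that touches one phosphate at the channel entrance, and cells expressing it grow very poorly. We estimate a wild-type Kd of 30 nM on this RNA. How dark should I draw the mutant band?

Draw it nearly as dark as wild type. Poor growth does not measure bead retention, and the channel keeps its other contacts. Confirm on the structure that this one is exposed and peripheral.

Your concentrations also cushion any loss. At least 2 µM sites remain free, so even at a Kd of 300 nM, free/(free + Kd) puts binding at about 87% or more. Quick washes should leave a faint band only if dissociation becomes much faster.

Label the sketch provisional, because other groups' findings are mixed, and follow up with a gel-shift titration.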